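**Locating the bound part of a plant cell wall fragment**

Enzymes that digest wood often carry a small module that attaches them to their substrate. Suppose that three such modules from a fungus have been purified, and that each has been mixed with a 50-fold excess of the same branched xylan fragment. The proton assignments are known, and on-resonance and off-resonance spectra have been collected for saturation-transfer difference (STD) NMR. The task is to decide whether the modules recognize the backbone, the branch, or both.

Begin with the line shapes. Exchange between free and bound states can broaden a contacting proton until it gives no STD, even at this excess. Normalization would then assign 100% to a survivor and could make a backbone binder look like a branch binder.

Record the fragment alone at the same field and temperature, in the same buffer. Overlay it on each module's unfiltered off-resonance spectrum, and compare the width and height of every assigned signal. Signals that are broad without protein are undetermined.

Where no marked selective broadening appears, calculate (I_off − I_on)/I_off and normalize to the strongest proton. Where a module severely broadens particular protons, omit its percentage map. Mark those protons as probably involved, with unmeasurable STD, and separately mark survivors with clear STD. A broadened backbone and a saturated branch probably both participate. Reserve "no contact detected" for sharp residues without STD, and compare this module with the others qualitatively.

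Broadening measures neither distance nor affinity. Test your reading by adding a competitor, which should sharpen the affected lines.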